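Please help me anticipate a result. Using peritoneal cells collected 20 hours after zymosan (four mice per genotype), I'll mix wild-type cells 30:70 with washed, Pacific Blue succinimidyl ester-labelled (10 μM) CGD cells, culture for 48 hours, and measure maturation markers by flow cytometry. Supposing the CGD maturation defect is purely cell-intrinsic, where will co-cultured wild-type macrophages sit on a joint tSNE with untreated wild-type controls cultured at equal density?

A joint tSNE places cells together when they have similar values for the markers you give it. A purely cell-intrinsic defect stays within the CGD cells, so their wild-type neighbours should mature normally even when outnumbered.

The dye does modify proteins covalently, so could it shift the phenotype or staining? To affect this comparison it would have to reach the wild-type cells, which are unlabelled in both cultures. Free ester is washed away, any residue is quickly hydrolysed or quenched by the medium, and bound dye stays largely with the CGD cells. Use Pacific Blue to identify those cells, and build the map from the maturation markers alone, as usual.

Your co-cultured wild-type macrophages should therefore sit intermingled with the untreated wild-type controls in the mature region, typically low in Ly6C and high in F4/80 and CD206. Expect that overlap for all four mice, with most CGD macrophages lying apart in a less mature region.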